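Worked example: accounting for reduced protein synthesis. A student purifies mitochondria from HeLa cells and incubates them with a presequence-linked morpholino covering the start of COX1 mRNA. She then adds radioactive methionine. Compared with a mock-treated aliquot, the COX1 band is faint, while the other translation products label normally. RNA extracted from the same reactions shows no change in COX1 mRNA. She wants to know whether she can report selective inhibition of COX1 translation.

She can. Extra care is needed when this reagent is given to cultured human cells, where COX1 mRNA can fall quickly and steeply even though morpholinos cannot cut RNA. A faint band may then reflect both blocked translation and scarce template. An internal-site morpholino causes no such loss, which suggests that impaired translation is responsible. That explanation remains unsettled, since laboratories disagree, for unknown reasons, about whether ribosome inhibitors decrease, increase or preserve this message.

The student, however, added her reagent after purifying the mitochondria. Silencing in isolated organelles leaves mRNA levels unchanged, as her own measurement confirms, so the ordinary analysis applies.

She should subtract background from each band, divide the COX1 signal by that of untargeted products in the same lane, and express this ratio relative to the mock treatment. After repeating it with independent preparations, she can report reduced synthesis from an unchanged amount of transcript.

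Should she move to living cells, she must check RNA afresh for each target, because transcripts respond differently, and again confirm silencing by labeling.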